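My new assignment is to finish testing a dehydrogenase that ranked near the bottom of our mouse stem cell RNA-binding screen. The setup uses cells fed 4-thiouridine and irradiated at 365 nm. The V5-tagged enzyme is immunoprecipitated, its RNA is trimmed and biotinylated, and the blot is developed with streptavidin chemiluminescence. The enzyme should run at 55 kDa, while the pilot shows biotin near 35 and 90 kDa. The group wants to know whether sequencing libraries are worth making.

I should match both biotin bands to V5-reactive species and evaluate each separately before dismissing either. A small pool of unusually migrating enzyme could explain the poor ranking, and cutting out only 55 kDa material would lose it.

First, I'll run inputs and pulldowns washed in 1 M NaCl from tagged cells with and without irradiation, alongside untagged cells and an established binder. These controls also help expose naturally biotinylated proteins.

Second, I'll image biotin across the full membrane, then detect V5 on that membrane by fluorescence so that leftover chemiluminescence cannot fake a match. I need images sensitive enough to show trace forms.

Third, I'll superimpose them. A candidate needs irradiation-dependent biotin on a V5 band, with neither in the untagged sample. Biotin alone might mark a partner.

Fourth, I'll work out where each form came from. If the 90 kDa V5 band appears only after irradiation, I'll vary the RNase and consider an RNA adduct or crosslinked neighbor. If it is there regardless, crosslinked RNA didn't shift it, but I still haven't shown that living cells contain it. The 35 kDa band worries me most, because a piece clipped off after lysis can carry most of the label. I'll test whether either band accumulates in incubated lysate, declines with protease inhibitors or disappears with V5 on the other end. Any subpopulation claim waits until such cleavage is excluded.

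Fifth, I'll divide background-subtracted biotin by V5 for each species, using unsaturated images. Cellular proportions must come from the input, since beads can favor one form. Biotin attachment may vary in efficiency too, so an empty 55 kDa position leaves binding there open.

Sixth, if some condition improves this enzyme's capture, I'll repeat the assay there, expecting the minor form and its label to increase together.

The evidence for this kind of behavior is slim, and a gel cannot separate a modification from an isoform or an SDS-stable complex. I'll request denaturing repurification and mass spectrometry before we commit to libraries.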